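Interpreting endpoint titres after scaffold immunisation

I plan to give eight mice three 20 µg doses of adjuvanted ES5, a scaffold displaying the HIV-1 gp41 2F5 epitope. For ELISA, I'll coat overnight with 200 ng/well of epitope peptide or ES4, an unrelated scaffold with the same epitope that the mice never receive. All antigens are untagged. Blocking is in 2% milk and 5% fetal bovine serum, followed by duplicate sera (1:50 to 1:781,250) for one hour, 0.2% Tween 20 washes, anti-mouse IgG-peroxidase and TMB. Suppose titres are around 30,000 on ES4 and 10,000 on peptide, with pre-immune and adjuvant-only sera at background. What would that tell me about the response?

Mice given ES5 will make antibodies to both the scaffold and the grafted epitope. Your coating antigens separate the two, because ES4 shares only the graft, the peptide has no scaffold at all, and there is no common tag to recognise.

Could the signal instead be IgG sticking to the plastic or to other parts of ES4? That sort of binding mostly appears in concentrated serum, at dilutions of roughly 1:50 to a few hundred, and milk, bovine serum and Tween washes all suppress it. To explain your result, it would have to persist at 1:10,000 and beyond while being absent from the pre-immune and adjuvant-only sera, the latter covering any general rise in IgG caused by the adjuvant. A chance cross-reaction with the ES4 framework would also fail to explain binding to the peptide. Nonspecific binding is therefore too small to affect the interpretation.

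The threefold difference between antigens deserves little weight. It could reflect a preference for the epitope in its scaffolded conformation, but peptides and proteins differ in how well they coat and how much epitope they leave accessible, and the gap is less than one step of a fivefold dilution series. Both titres sit comfortably within your tested range. They measure binding, so whether the sera neutralise HIV-1 is a separate question.

The result would tell you that ES5 elicited a strong IgG response specific to the grafted 2F5 epitope, and that these antibodies recognise it both on an unrelated scaffold and as an isolated peptide.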